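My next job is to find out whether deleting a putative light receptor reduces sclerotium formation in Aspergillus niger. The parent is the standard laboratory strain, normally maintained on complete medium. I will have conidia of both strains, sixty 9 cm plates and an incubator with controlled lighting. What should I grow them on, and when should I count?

Reaching for the maintenance medium would mean testing one component with the rest of the response perhaps switched off. A contributor that acts only alongside another input then appears to do nothing. Cultured pigment cells show this: an extract that boosts a neighbouring cell's hormone seems inert until a little hormone is provided.

My receptor could be overlooked just as the extract is. The parent makes essentially no sclerotia on ordinary agar, so no reduction could register, and I might drop a relevant gene.

I couldn't have deduced the fix, and its mechanism is unknown. Malt extract agar with 1% (v/v) Triton X-100 makes the parent form sclerotia abundantly, while the same detergent fails in complete or minimal medium. I will therefore pour plates just for this assay, spread 25–100 conidia on each, and hold both strains at 30°C under identical lighting. On day 6, I will compare sclerotia per well-separated colony, first confirming that the parent responded and the mutant grew properly.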